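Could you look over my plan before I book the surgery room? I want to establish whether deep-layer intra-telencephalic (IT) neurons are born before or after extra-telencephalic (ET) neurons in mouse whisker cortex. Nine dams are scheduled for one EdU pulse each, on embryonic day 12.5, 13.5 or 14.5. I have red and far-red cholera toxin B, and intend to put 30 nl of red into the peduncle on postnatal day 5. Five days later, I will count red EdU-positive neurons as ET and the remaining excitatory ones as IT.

Make the corpus callosum your main target. Your peduncle injection will largely miss neurons born on day 12.5, which are also non-callosal. Calling them IT could reverse your birth order. Immature IT neurons can instead be recognized by their callosal axons, many of which are later pruned.

Keep surgery on day 5, and saturate the tract with 0.5% far-red tracer. Start 0.5 mm lateral, at 1.0 and 1.4 mm behind bregma. Distribute about 460 nl per site across depths of 1.05–1.35 mm, no faster than about 9 nl per second. Check confinement in pilots two hours later. In some pups, also inject red into the opposite peduncle, expecting almost no double labeling.

On day 10, count the cortex opposite the callosal injection. Reject brains unless most upper-layer and layer 5A neurons, and roughly 30% of deeper neurons, are far-red. For each layer and pulse, divide far-red EdU-positive excitatory neurons by all EdU-positive excitatory neurons to obtain the IT fraction.

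The remainder are only presumptive ET. Report double-negative cells separately and stain them for TLE4.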